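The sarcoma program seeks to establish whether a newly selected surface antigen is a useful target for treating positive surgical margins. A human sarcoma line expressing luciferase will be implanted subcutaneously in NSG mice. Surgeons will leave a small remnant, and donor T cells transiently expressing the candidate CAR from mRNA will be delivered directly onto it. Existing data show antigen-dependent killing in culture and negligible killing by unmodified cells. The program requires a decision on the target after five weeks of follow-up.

**Primary endpoint.** The decision will rest on early tumor burden. Mice will be imaged after resection and every second day through day 8. Each animal's mean change in log signal over days 2–8 will be compared between targeted and same-donor mock arms, and the difference reported with a 95% confidence interval.

**Rationale.** Locally delivered, unexpanded human T cells can eradicate small subcutaneous remnants within about three weeks despite negligible killing in culture. A late comparison could therefore reject a good target. Transient CAR activity is expected to precede this background response, which begins at about day 8.

**Secondary endpoint.** Remission will be reported descriptively, with 85–90% anticipated for unexpanded mock cells. Comparing rates p₁ and p₂ requires approximately 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² animals per arm, or an impractical 140 for 95% versus 85%.

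**Cell preparation.** Expansion for about five days is preferred for all cell arms. It may lower background remission to around half and lessen graft-versus-host disease.

**Eligibility.** A postoperative imaging cutoff corresponding to about 90% removal will be applied before randomization. Substantially larger remnants may progress under every treatment.

**Pilot.** The planning values derive from sparse evidence in subcutaneous glioblastoma, and the window is unverified for single doses or unexpanded cells. Each donor will be piloted in the sarcoma model to determine CAR expression duration, the start of mock regression, and the endpoint's standard deviation, σ. The window will be finalized before main enrollment.

**Sample size.** Each arm will contain 16(σ/Δ)² + 1 mice, rounded up, where Δ is the smallest relevant difference in log change. A difference of one standard deviation requires 17. Both formulas assume 80% power and two-sided 5% significance.

**Decision rule.** Saline and irrelevant-CAR arms will run concurrently. The target will be supported only if targeted cells reduce early burden relative to both mock and irrelevant-CAR cells. Superiority to saline alone will be insufficient.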